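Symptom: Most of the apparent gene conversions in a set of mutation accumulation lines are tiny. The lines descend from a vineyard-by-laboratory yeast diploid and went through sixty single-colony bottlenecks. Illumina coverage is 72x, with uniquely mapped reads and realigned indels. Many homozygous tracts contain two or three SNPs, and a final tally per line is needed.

Likely cause: Even with this processing, adjacent heterozygous SNPs can be miscalled together because they share reads.

Action: Tally only tracts reaching ten SNPs before merging, unless another assay confirms them. Ten is a lightly tested default, so calibrate it by sequencing every spore of a four-spore tetrad from several of your lines. True tracts show 4:0 segregation, while false ones show 2:2 or sometimes 3:1. Use the lowest SNP count at and beyond which none proves false, and state that some real short conversions go uncounted.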